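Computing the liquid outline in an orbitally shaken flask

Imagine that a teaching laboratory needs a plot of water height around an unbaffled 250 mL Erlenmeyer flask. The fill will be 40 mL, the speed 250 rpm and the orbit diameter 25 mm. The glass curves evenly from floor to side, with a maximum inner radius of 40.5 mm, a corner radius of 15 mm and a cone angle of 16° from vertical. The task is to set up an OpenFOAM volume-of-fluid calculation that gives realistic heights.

Construct the base and cone so that they share a tangent where they meet. The simpler construction, a cone seated on a quarter torus, has a kink. Under these conditions it lowers the computed crest and tail, by about 15 mm at the worst point, and adds a shoulder that is not real. The fault is easily overlooked, because the wall moves by under a millimetre and the liquid occupies roughly the correct side of the flask. Flow deflection, poor corner cells and sampling too near the wall are all possible explanations. Regardless, tangency removes the shoulder and most of the error.

First, build the profile. With maximum inner radius R, corner radius r and cone angle α, run the base arc through 90° + α. Place the junction at height r(1 + sin α) and radius R − r(1 − cos α). Here the arc spans 106° and ends 19.1 mm above the floor, 39.9 mm from the axis.

Second, mesh the flask. A first wall layer of 140 µm is workable, although it usually misses the thin film that water leaves behind.

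Third, apply a rotating horizontal acceleration of (2πn)²d₀/2, where n is revolutions per second and d₀ is orbit diameter. This is about 8.57 m/s². Select k-ω SST turbulence, which matches measured power input, whereas a laminar model can fall short by half.

Fourth, find the height at which liquid fraction crosses 0.5 and plot it against angle. Do this from 50 to 1050 µm off the wall in 200 µm steps. A trace that is almost level around the flask represents film, so move inward to reach the bulk liquid.

Finally, judge any remaining disagreement with the real flask. A slight tail mismatch is expected, and a few millimetres of crest error can persist. For larger gaps, examine the sampling distance, wall mesh and true dimensions. Otherwise, adopt the bulk outline from the tangent model.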